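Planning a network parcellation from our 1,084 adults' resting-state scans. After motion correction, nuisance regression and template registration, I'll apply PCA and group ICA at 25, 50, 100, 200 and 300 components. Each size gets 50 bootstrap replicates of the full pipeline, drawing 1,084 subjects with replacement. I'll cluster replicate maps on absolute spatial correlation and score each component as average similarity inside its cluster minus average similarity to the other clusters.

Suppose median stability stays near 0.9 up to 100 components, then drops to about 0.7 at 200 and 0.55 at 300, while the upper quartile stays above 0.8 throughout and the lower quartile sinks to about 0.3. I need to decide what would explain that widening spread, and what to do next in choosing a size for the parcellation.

A falling lower quartile with a steady upper quartile suggests a mixture of components. Strong networks and their well-defined subdivisions recur in every resample. As you add dimensions, PCA admits weaker directions with similar eigenvalues, and ICA splits regions in ways that depend on which subjects were drawn or where the optimisation started. Those maps cluster loosely and resemble their neighbours, hurting both terms of your score.

Could 50 replicates be too few to trust the quantiles? A well-recovered cluster has about 50 maps, and each quantile summarises many components. I'd expect uncertainty of roughly a few hundredths, whereas your median falls by 0.2 to 0.35. More replicates would sharpen that pattern without removing it.

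Stability also doesn't guarantee a neural origin, since vascular and residual motion components can be very reproducible. They could occupy some top places, but are unlikely to explain the whole stable group, which holds at least 75 components at size 300. Inspecting the maps will settle that.

The likeliest explanation is therefore a reproducible core plus a growing tail of splits that your data don't determine well. Use 100 as the default, since it is the finest tested size with high typical stability. Next, plot ranked stability at each size, count the non-artefactual components above 0.8, and match them across sizes to see which networks subdivide reliably. If you need finer resolution, try 125 and 150, or keep only the stable components at 200, accepting patchier coverage.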